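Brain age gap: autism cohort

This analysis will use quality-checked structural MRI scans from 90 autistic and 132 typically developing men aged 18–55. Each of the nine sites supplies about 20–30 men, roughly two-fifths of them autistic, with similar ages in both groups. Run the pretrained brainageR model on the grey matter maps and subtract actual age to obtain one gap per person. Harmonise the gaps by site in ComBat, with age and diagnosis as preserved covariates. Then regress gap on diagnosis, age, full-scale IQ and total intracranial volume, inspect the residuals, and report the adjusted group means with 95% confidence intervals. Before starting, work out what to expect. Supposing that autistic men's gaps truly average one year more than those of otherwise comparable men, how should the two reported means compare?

The straightforward expectation is that the adjusted autistic mean will sit about one year above the typically developing mean. Neither need be near zero, because a pretrained model can carry an offset on new scans, but a shared offset drops out of the difference. The age term handles the model's tendency to overestimate younger people and underestimate older ones.

One step that could upset this is telling ComBat to preserve diagnosis. If some sites supplied mostly autistic men and others mostly controls, site and diagnosis would be hard to separate. Error in the estimated diagnosis effect would then be retained in the harmonised values, and the later regression would treat it as more certain than it was, making an exaggerated difference look convincing.

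That requires an imbalance which this cohort lacks. Every site is roughly two-fifths autistic, with similar ages in both groups, so diagnosis is nearly independent of site. Any error in a site's estimated offset moves both of its groups together and contributes almost equally to the two overall means. With 20–30 men per site, the few parameters fitted should have only a slight effect on the interval.

Sampling noise will be much larger. Assuming a residual standard deviation of roughly five years, groups of 90 and 132 give a standard error for the difference of about 0.7 years, or a 95% margin of about 1.4 years. The two means' intervals will probably overlap, and a true one-year difference would miss significance more often than not.

The straightforward expectation holds. The autistic mean should be about one year higher, give or take that sampling error, with no meaningful inflation from harmonisation.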